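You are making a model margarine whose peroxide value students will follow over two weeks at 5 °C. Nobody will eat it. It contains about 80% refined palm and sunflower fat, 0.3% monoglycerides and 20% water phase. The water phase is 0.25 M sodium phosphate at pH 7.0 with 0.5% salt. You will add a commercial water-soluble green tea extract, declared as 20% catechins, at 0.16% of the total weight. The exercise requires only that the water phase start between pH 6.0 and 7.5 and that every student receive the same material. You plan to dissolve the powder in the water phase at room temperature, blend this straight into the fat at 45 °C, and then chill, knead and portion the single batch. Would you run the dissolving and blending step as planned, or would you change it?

All of the extract goes into one fifth of the product, so 0.16% overall becomes 0.8% in the water phase, or about 8 grams per litre. Only 1.6 grams of that is declared catechins, which are too weakly acidic to move the pH much. The other 6.4 grams are unspecified, and a commercial powder could contain an acid along with its carrier and other tea solids.

Could that take me below pH 6.0? As a severe case, I can treat the whole remainder as citric acid, giving about 33 millimoles per litre and at most 100 millimoles of protons. At this ionic strength, phosphate has an effective pKa near 6.8, so my buffer holds roughly 150 millimoles of the basic form and 100 of the acidic form per litre. The acid would change those to about 50 and 200, leaving the pH near 6.2. Even that extreme stays within the range, and an ordinary extract would shift it far less.

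Catechins do oxidize at neutral pH, especially when warm. Here, though, they dissolve at room temperature, go straight into fat at only 45 °C, and are then chilled, so there is little time for loss during preparation. They may continue to change over the two weeks and influence the peroxide curve, but the exercise does not require a particular antioxidant potency. Every student would be following the same chemistry.

Uneven distribution would matter more, since it would give students different material. However, a water-soluble powder at under 1% should dissolve readily, and dissolving it first spreads it through the water before droplets form. The monoglycerides help disperse those droplets, crystallizing palm fat holds them in place, and kneading a single batch evens it out before portioning.

I am confident that both requirements will be met, with the pH resting on a generous bound even though I do not know the powder's full composition. I would dissolve and blend exactly as planned.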